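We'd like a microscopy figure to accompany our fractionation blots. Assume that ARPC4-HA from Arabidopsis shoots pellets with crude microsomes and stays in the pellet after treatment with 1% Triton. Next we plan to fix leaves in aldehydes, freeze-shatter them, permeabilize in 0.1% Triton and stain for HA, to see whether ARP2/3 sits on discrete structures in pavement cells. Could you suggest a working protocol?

Your pellet makes 0.1% Triton look harmless, but resistance in microsomes is no guarantee of retention during staining. Going by bench experience with this tagged subunit, expect it to wash out unless you pre-fix with MBS, a crosslinker. Faint cells could then seem to contradict perfectly good blots.

Prepare 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂, pH 6.9, with 0.05% Triton. Don't borrow fractionation buffers containing Tris, glycine or thiols such as DTT. Add MBS from dry DMSO to 400 µM and immediately immerse 12-day-old shoots for 20 minutes at room temperature. Replace this with buffer containing 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde for an hour.

Wash twice, shatter, and permeabilize for an hour in PBS with 0.1% Triton. Stain for HA and actin in PBS with 0.05% Triton and 50 mM glycine. Look for granular signal and puncta in actin-positive cells, and present them beside identically processed untagged cells.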